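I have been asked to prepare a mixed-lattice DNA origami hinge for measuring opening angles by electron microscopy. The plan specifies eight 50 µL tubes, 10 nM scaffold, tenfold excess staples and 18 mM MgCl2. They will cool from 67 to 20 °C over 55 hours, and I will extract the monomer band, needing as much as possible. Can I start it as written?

Nothing here says why it takes 55 hours. It looks like a margin added for safety, and such margins can lower output by giving competing processes an opening. I remember that a large excess of lysine hydrochloride slows its colour-forming reaction with glutaraldehyde, probably through the salt that comes along.

My surplus would be time. Even elaborate origami can fold in one to four hours within a narrow temperature range. Staying warm afterwards appears mainly to build multimers, probably from finished structures, so I could leave much of my hinge in the wells.

I can't guess the range from the lattice, so I will measure first. With excitation and detection both at 350 nm, I will denature at 67 °C and follow scattering for 30 minutes per descending degree. Steps with large rises get 10–30 minutes if they level off quickly, or about an hour otherwise. The program will be 15 minutes at 67 °C, those steps, and a fast drop to 4 °C. I will check one tube by gel and imaging before folding the rest.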